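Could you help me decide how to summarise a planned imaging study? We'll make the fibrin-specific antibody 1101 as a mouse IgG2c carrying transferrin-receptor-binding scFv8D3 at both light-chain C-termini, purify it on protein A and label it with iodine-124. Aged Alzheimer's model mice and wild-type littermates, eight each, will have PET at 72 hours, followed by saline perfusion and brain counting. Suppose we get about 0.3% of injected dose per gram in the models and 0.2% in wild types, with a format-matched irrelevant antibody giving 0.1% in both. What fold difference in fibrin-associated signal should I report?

The scFv8D3 modules carry the antibody into the brain through the transferrin receptor, and the 1101 arms retain it where there is fibrin. After perfusion, brain counts comprise that retention plus background from receptor binding and uncleared antibody. Your irrelevant antibody has the same format, so it estimates this background in each genotype.

One might wonder whether the fusion weakens fibrin binding or its discrimination from fibrinogen. The light-chain C-termini lie at the opposite end of each Fab from the binding site, several nanometres away, and the variable domains that determine specificity are unchanged. A new preference for fibrinogen is therefore very unlikely. A modest loss of affinity would affect both groups and largely cancel in the ratio, and your supposed values show retention above control in both. I would not alter the interpretation on that account.

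Subtracting the control gives 0.3 − 0.1 = 0.2% of injected dose per gram in the models, and 0.2 − 0.1 = 0.1% in the wild types. **Report an approximately twofold higher fibrin-associated signal in the models.** The uncorrected ratio of 1.5 describes total brain uptake, in which the shared background dilutes the difference.

Show the individual animals and all four group means, and give the absolute difference of 0.1% of injected dose per gram. Calculate a confidence interval for the ratio that includes the uncertainty in the controls, for example by bootstrapping, because the denominator is a small difference between two measurements. Use the perfused counts for this figure and PET for regional distribution, since the live scan also includes blood activity.

A suitable sentence would be: “Control-subtracted brain retention was approximately twofold higher in model mice than in wild-type littermates (0.2 versus 0.1% of injected dose per gram).”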